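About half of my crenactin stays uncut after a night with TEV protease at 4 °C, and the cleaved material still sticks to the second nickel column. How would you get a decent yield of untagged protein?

My best bet is that the crenactin is oligomerizing, which would both hide the TEV site and let cleaved subunits ride onto the nickel with tagged partners. Getting the cleavage close to complete may therefore fix both problems.

Dialyse away the imidazole, leave out added ATP and Mg if the protein tolerates it, and dilute to about 0.5 mg/mL in Tris pH 8 with 150 mM NaCl and 0.5 mM TCEP. Use fresh TEV at 1:10 to 1:20 by mass for three to four hours at 30 °C, or overnight at room temperature. Crenactin comes from a hyperthermophile, so it shouldn't need the cold. Try small digests at 50, 150 and 500 mM salt first.

Run the second nickel column with 20 to 30 mM imidazole and minimal resin, then wash in steps of 40, 60 and 80 mM. If cleaved protein comes off before uncut, it was binding the resin weakly itself, and you can pool those washes. If they elute together, mixed oligomers are likelier, so redigest that pool. Finish with gel filtration.

If cleavage still stalls at half, check for aggregate in the void volume. If the protein is well behaved, the site is probably too close to the fold, so add a short flexible linker or switch to a His-SUMO fusion.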